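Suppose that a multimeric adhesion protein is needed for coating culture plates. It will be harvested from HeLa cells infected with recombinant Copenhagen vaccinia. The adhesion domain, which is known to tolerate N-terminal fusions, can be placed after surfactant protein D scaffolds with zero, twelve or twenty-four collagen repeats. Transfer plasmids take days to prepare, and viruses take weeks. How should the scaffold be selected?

Fusion might be expected to inactivate the domain, but its tolerance at that end is already known. The subtler issue is that the timescales invite testing in a cheap format and manufacturing in a different one. Activity in a harvest is roughly abundance multiplied by potency, and abundance need not carry over between formats. Plasmid transfection of infected cells could thus favour a scaffold whose recombinant coats fewer plates.

Which scaffold is vulnerable cannot be deduced. Experience, confined to one fusion partner, is that collagen-containing screen winners can be poorly expressed from the genome and lose clearly to a collagen-free fusion with a linker. The mechanism is unknown.

Screen each length with and without a flexible linker before the adhesion domain, retaining the N-terminal peptide and coiled coil for oligomerisation. Build the leader and the best collagen-free design in parallel. Infect HeLa cells at equal multiplicity, harvest at the same time, and adopt the recombinant that reproducibly gives more adhesion activity per millilitre.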